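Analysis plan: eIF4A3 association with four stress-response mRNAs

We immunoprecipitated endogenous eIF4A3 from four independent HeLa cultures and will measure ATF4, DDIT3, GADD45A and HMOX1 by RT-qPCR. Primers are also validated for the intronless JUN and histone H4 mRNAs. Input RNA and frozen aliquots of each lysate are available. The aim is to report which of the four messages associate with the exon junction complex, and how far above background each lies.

Background will be defined for each amplicon by a matched control IP. JUN and H4 will be analyzed as a weakly bound comparison class, because eIF4A3 and Casc3 crosslink to single-exon RNAs above control levels. A reference enriched k-fold would understate every target about k-fold.

Each reserved lysate will be split into input, eIF4A3 IP and an IP with an equal amount of matched IgG. All six amplicons will be measured in every fraction, with no-RT controls.

Percent input will be 100 × f × 2^(Cq_input − Cq_IP), where f is input volume divided by lysate volume per IP. Enrichment will be eIF4A3 recovery divided by IgG recovery. We will report both recoveries and analyze log ratios across cultures. Unquantifiable IgG values will be replaced by the quantification limit, giving a lower bound on enrichment. Targets will be compared by percent input.

Results differ between laboratories, and the bias may be negligible for these references. We will call either one negative only if its recovery is near IgG and unchanged by confirmed eIF4A3 depletion.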